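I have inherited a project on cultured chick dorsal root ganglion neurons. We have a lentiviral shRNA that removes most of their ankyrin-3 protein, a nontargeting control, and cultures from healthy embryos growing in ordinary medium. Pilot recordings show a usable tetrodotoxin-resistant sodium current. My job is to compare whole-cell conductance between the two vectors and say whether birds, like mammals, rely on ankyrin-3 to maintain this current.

What state must these cells be in for ankyrin to matter? Its support of Nav1.8 shows up in sensitized or injured neurons, probably because protein kinase A sends extra channels to the surface, where ankyrin protects them from endocytosis. Mine are resting. A good knockdown could leave their current untouched, however many I patch, and I would wrongly blame the species.

So I will let knockdown develop, then give each coverslip 250 µM 8-Br-cAMP for 30 minutes at 37°C immediately before recording. Both vectors get stimulation, with smaller unstimulated groups alongside. I will stagger coverslips and keep recording windows short and equal, since the response may fade.

The evidence is thin and I cannot assume it transfers to chick, so I first need to see cAMP raise conductance in controls. Total sodium conductance should give the clearest check. Then I will isolate the resistant current with 500 nM tetrodotoxin, divide peak current density by driving force, and compare the stimulated groups, adjusting for culture. Without confirmed sensitization, a flat result tells me little.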